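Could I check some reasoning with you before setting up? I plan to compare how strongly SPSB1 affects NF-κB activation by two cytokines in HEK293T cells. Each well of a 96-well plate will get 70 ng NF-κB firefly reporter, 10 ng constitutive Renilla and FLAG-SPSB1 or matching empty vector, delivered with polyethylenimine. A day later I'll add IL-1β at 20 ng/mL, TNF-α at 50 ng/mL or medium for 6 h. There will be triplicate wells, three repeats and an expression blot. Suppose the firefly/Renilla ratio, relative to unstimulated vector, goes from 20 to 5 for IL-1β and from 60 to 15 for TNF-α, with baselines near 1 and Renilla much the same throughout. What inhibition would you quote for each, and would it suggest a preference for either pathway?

What catches my eye is that both responses fall by exactly fourfold, which makes me wonder whether overexpressed SPSB1 is simply turning down reporter output. If it were harming the cells or suppressing transcription or translation broadly, though, Renilla should fall too, and it doesn't. If it were acting on firefly luciferase itself, the unstimulated ratio should drop towards 0.25, provided those readings are above instrument background, and it stays near 1. So the loss is in the induced signal.

That leaves room for an effect on inducible transcription more widely, which you would address with an unrelated inducible reporter if you later claimed specificity for NF-κB. It wouldn't change this comparison, because both cytokines are read through the same reporter in the same cells, and you are asking whether one response suffers more than the other.

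For IL-1β, 1 − 5/20 gives 75% inhibition, and for TNF-α, 1 − 15/60 also gives 75%. Subtracting the baseline first gives about 79% and 76%, a gap too small to mean anything with three repeats. TNF-α loses 45 units against 15 for IL-1β only because it starts three times higher.

I'd quote about 75% inhibition for each, with the spread across your three experiments, and say there is no sign of a preference at these doses. That fits SPSB1 acting at a step the two pathways share, at or downstream of their convergence around TAK1 and IKK.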